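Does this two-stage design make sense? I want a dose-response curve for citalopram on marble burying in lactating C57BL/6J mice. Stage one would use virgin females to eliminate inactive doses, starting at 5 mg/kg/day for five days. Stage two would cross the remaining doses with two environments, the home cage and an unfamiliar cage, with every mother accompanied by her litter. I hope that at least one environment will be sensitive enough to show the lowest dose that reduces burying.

Both stages need changing, and stage two matters most. With her pups beside her, a C57BL/6J mother buries about one marble in 20 and often none. That holds in both of your environments, because it is the pups' presence that keeps burying down. Your curves would start near zero and stay there, even at effective doses. Removing the litter raises burying in either cage, so you can drop the environment factor and spend those animals on doses.

Here is a workable sequence.

1. Check your setup with five to eight untreated dams tested with pups and about the same number tested alone. Go ahead with litter removal if the first group buries zero to two marbles and the second clearly more.
2. Use litters of six, and randomize mothers to vehicle or one of your doses. Inject intraperitoneally for five days, finishing 30 minutes before the test on postpartum day 10.
3. Transfer each mother to a cage containing 5 cm of sawdust. Keep her pups warm in a different room.
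4. Wait 30 minutes and set out 20 marbles. Twenty minutes later, count those covered by at least two-thirds, and return her to the litter.
5. Keep separation time identical for every dose and for vehicle, and describe the curve as burying during pup separation.

Stage one would probably throw out a dose you want. Five days at 5 mg/kg/day has no detectable effect on burying in nulliparous females, but takes separated dams down to around the level of dams with pups. If the drug acts by softening the acute reaction to separation, virgins would have no such reaction for it to soften. Don't conclude that every nonlactating mouse is insensitive, though, since males respond to this regimen in the forced swim test.

Cancel the virgin screen, and run the curve in separated mothers with 5 mg/kg/day and some lower doses included.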